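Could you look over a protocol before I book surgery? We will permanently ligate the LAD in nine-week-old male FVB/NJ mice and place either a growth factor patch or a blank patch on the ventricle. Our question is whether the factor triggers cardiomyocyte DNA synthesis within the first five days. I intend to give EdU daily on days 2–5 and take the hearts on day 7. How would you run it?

Your schedule fits your question. Early dosing causes trouble when someone uses it to judge the peak response to infarction, or to decide whether there is any response at all. In untreated young adult FVB/NJ males with permanent ligation, cardiomyocyte labeling peaks around days 12–15, and the first week gives about a tenth as much or less. You are asking about the first five days, however, and only EdU given during those days can record that synthesis.

Here is how I would proceed.

1. Randomize mice to the active or blank patch, and spread both treatments across surgery dates. The blank patch accounts for the injury and for placing material on the heart.
2. Give every mouse 200 µg of EdU intraperitoneally once daily on days 2–5, at a consistent time.
3. Harvest both groups on day 7 and process their sections together.
4. Stain for EdU and use a Tnnt2 intronic RNAscope probe to identify cardiomyocyte nuclei. A few misassigned interstitial nuclei could otherwise look like a treatment effect.
5. Check each heart for labeled interstitial cells. If those are negative too, suspect the injections or the stain.
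6. Have someone who does not know the assignments score the border and infarct zones separately. Record both positive and total cardiomyocyte nuclei.
7. Compare the labeled fractions between groups, treating each mouse as one replicate.

Expect very few positives with the blank patch, and plan to count many sections per heart. That low baseline is the appropriate comparison for an early effect. A clear increase over it would show that the factor triggers early DNA synthesis, although EdU alone would not show division. If the groups are similar and the staining worked, report that you detected no increase during days 2–5.

Book the surgery and keep your injection and harvest dates as written.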